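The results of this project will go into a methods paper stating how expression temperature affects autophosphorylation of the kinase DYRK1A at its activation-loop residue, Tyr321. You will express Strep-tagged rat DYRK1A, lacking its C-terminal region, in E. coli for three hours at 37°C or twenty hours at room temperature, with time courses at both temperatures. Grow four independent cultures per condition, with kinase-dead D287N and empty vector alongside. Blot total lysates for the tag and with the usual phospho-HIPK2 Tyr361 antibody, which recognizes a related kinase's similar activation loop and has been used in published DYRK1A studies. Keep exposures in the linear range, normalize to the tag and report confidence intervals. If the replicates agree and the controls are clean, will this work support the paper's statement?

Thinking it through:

DYRK1A phosphorylates Tyr321 during or soon after folding, so within three hours most properly folded molecules may already carry that phosphate. This leaves little room for a true increase, and makes other contributions to the band important.

The unequal incubation times look manageable. Cooling by about 15 degrees slows bacterial processes roughly threefold, against a nearly sevenfold longer incubation, but the time courses let us separate duration from temperature. Precision is also adequate. With 15% scatter and four cultures per condition, the interval on a difference is about 25% either way, enough to resolve a substantial change.

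The antibody is less secure. We are relying on its tolerance for a different protein's sequence, and DYRK1A can autophosphorylate other tyrosines, including in the N-terminal region retained here. All would run in the same band. Suppose Tyr321 stays 90% occupied while two other sites rise from 10% to 70%, each recognized a third as well. The signal would climb about 40% with no change at Tyr321. D287N lacks autophosphorylation at every site, so it would be blank either way, as would empty vector. Agreement between replicates could not expose that error.

Total lysate also includes aggregated protein, which is usually more abundant at 37°C. If the folded share fell from 80% to 40%, the normalized signal could halve. That would still be a real effect of expression temperature on the phosphorylated fraction, so it does not undermine a statement about total expressed protein, though it says little about catalytic rate.

As designed, the work would support a statement about autophosphorylation detected by this antibody, but we can be quite sure it cannot assign the change to Tyr321. Whether other sites actually contribute remains an open risk. Before naming the residue, we should measure the phosphorylated and unphosphorylated activation-loop peptide by mass spectrometry at both temperatures, distinguishing Tyr321 from nearby Tyr319, and confirm that it tracks the blots.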